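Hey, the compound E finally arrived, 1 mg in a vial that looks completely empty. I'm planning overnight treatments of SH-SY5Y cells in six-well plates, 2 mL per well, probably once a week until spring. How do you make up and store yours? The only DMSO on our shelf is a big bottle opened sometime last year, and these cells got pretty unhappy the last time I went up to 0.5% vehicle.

I'd make a 1 mM stock in fresh anhydrous, cell culture grade DMSO. Buy or borrow a small unopened bottle, since the old one will have absorbed water and this stock needs to last months. The empty look is normal, as 1 mg can be an almost invisible film.

Spin the vial before opening. At a molecular weight of about 490.5 (check your label), 1 mg needs 2.04 mL. If that won't fit, add 204 µL for 10 mM, vortex, rinse the walls well, then dilute tenfold in DMSO. Freeze single-use aliquots of about 30 µL in tightly capped tubes, protected from light, preferably at −80 °C to last until spring.

For treatment, 2 µL of 1 mM stock per 2 mL well gives 1 µM at 0.1% DMSO. Around 100 nM is often enough to block gamma-secretase overnight, so compare 10, 100 and 1,000 nM the first time and keep the lowest dose that works fully. Accumulation of APP C-terminal fragments is a handy check.

Make a master mix in warm medium just before use, so the cells never meet a drop of neat DMSO. For one plate at 100 nM, add 1.3 µL to 13 mL, which is only 0.01% vehicle, and match the DMSO in your controls.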